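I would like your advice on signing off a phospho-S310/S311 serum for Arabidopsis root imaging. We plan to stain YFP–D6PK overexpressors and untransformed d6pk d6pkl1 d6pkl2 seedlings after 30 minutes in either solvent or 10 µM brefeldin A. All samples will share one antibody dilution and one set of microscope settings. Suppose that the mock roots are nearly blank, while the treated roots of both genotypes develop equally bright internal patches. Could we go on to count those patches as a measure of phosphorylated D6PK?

No, you should treat those patches as background.

There is a situation in which odd staining at this site deserves patience. In roots overexpressing YFP–D6PK, a good phospho-S310/S311 antibody leaves wild-type plasma membranes blank, stains the aspartate mimic there, and stains internalized wild type after brefeldin A. Your mock and treated overexpressors would resemble that pattern. However, it only counts when the treated triple mutant gains no internal signal. Yours would gain just as much, although it lacks D6PK and the relatives sharing the epitope. Whatever the serum is binding, the signal does not need your target.

I would proceed with ordinary background troubleshooting.

1. Record the run as failed and leave the patches uncounted. Overlap with YFP would not rescue it, because the drug gathers many proteins into the same compartments.
2. Process treated roots without primary antibody. Remaining patches would point to the secondary antibody or to fluorescence from the tissue, while their disappearance would point to the serum.
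3. If the serum is responsible, titrate it, improve blocking and washing, and affinity-purify it or obtain another lot. Judge each change on the treated knockout and the treated overexpressor side by side.
4. Blot wild-type, λ-phosphatase-treated, alanine and aspartate proteins with the improved reagent. Require phosphatase to reduce the wild-type signal strongly and the alanine variant to stay negative. Binding to the aspartate variant is acceptable.
5. Repeat your 10 µM, 30-minute treatment with its mock and knockout controls, keeping acquisition settings fixed, and measure colocalization with YFP.

Your design is sound, and the knockout would be doing exactly the job you included it for. Reject this run, and begin counting only when a phosphate-dependent reagent gives internal staining that follows YFP in the treated overexpressor and no gain in the treated knockout.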